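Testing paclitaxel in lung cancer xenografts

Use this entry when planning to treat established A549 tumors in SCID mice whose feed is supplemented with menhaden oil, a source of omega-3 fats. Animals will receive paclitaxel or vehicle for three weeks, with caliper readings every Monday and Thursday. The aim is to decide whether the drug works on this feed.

1. Save every tumor. In established FaDu carcinomas in nude mice eating fish oil, the ACOX1 inhibitor 10,12-tricosadiynoic acid depletes non-necrotic cancer cells in sections without detectably altering caliper size. If paclitaxel behaves likewise here, you would miss its effect.
2. Weigh, open, drain and reweigh before fixing, because fluid adds bulk.
3. Score one whole hematoxylin and eosin section per tumor, blind, for cancer cell density and viable cancer's share of tissue area. Include necrosis, but exclude tears, which aren't tissue.
4. Keep size as the endpoint if the groups match on all three measures. Otherwise, report viable cancer content beside it.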